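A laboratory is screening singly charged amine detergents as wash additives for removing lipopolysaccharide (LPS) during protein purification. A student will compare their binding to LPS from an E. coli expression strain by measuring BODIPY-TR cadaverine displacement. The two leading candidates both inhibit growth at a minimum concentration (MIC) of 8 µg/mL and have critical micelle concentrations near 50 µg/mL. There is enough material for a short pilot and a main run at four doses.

Question 1. Which doses should the student start with, and why not spread them more widely?

Answer. She should choose 1, 2, 4 and 8 µg/mL, spanning one eighth of the MIC to the MIC. A single charge can release plenty of probe well below the MIC, whereas fluorescence can sink from roughly twice the MIC. High doses might make the better binder appear worse.

Question 2. Would 32 µg/mL be trustworthy if the wells were clear and detergent plus probe read normally?

Answer. Those checks would not establish that. The suspected cause is self-quenching of probe in mixed detergent–LPS micelles. These require LPS, need not cloud the well, and may form below the detergent's own critical micelle concentration.

Question 3. How should she confirm the range and compare the candidates?

Answer. The MIC guideline is thinly supported, so her pilot should reach 32 µg/mL with her own LPS under the final assay conditions. An early peak calls for lower doses. She should report declining points without fitting them, then compare equal molar concentrations at which both signals are still increasing.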